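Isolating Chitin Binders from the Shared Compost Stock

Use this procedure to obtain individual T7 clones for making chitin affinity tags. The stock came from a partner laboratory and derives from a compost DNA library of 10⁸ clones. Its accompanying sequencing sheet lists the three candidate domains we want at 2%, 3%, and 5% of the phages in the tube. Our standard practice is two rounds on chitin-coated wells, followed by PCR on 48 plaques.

Selections need six or more rounds when the wanted clone starts near one in 10⁸, since glycan wells may enrich it only about 15-fold each time. What counts is its frequency in the tube being panned. These candidates are already at a few percent, so follow standard practice.

1. Save an aliquot of the stock, so that you can screen it directly if one candidate is outcompeted.

2. Block with 3% BSA to limit sticking to plastic. Bind overnight at 4°C.

3. Wash six times with Tween buffer and three times without to clear free phage.

4. Release binders with soluble chitin oligosaccharides for one hour at 37°C. Titer a little to check recovery, and amplify the remainder.

5. Repeat once, binding for two hours at 37°C. Even modest enrichment should make true binders plentiful by then.

6. Screen 48 plaques and sequence representatives of each recurring size, because different inserts can be equally long.

7. Assay each purified domain on chitin, as abundant clones do not always bind.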